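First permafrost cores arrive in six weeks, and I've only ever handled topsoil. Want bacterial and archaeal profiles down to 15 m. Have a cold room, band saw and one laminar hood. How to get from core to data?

Cut away the contaminated exterior while frozen, extract the interior, and sequence 16S amplicons. Ask the drillers now to avoid drilling fluid, apply a tracer such as fluorescent microspheres, and ship at −20 °C or colder. Meanwhile, practise on frozen sterile sand coated with tracer.

Sample every metre, plus the permafrost table and layer boundaries, ideally from three cores. Work below freezing if possible, deepest first. Saw off 5 to 10 cm sections, then remove the outer 1 to 2 cm with sterile blades on a chilled surface in the hood. Clean with 10% bleach, then ethanol, and check interiors for tracer. Keep topsoil and PCR products elsewhere. Archive spare interior at −80 °C, and use trimmings for pH, carbon and ice content.

Try PowerSoil Pro on 0.25 g from three depths first. If yields are undetectable, use PowerMax on 5 to 10 g and concentrate the eluate. Sequence cutting, extraction and PCR blanks, even without a visible band, plus a mock community.

Amplify with updated 515F/806R primers for 25 to 30 cycles, aiming for 50,000 paired 250 bp reads per sample. Add archaeal primers if archaea prove scarce, and qPCR for abundance. Run the blanks with every primer set, since methanogens, though plausible in permafrost, can also be contaminants that the mostly bacterial published lists miss. Analyse with DADA2, SILVA and decontam, remembering that permafrost also preserves dead cells' DNA.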